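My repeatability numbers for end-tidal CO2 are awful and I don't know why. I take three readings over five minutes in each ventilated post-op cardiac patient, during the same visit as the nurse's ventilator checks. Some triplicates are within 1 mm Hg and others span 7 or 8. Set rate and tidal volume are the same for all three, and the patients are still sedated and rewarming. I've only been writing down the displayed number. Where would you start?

I'd start with the timing of your readings relative to the nurse's checks. Inspiratory holds, suctioning or a brief disconnection can shift end-tidal CO2 by several mm Hg, which would explain why only some triplicates scatter. A hold lets alveolar gas mix and approach venous PCO2, so the next breath reads high. A long hold and a long expiration can lift it to about the arterial value, though a brief plateau check probably does less. Take all three before anything is touched, or wait at least five minutes afterwards, and ten to fifteen after suctioning.

For the next ten patients, photograph the waveform at each reading and note the actual rate, exhaled volume, blood pressure, temperature and any intervention. The pattern should identify the cause:

- A single outlier just after a check points to the manoeuvre, so repeat it once settled.
- A notched plateau or a rate above the set rate suggests patient effort, so wait for a run of passive breaths.
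- A steady climb suggests shivering or rewarming, although rewarming alone rarely adds 7 in five minutes.
- A fall alongside blood pressure suggests reduced pulmonary blood flow, which the nurse should hear about straight away.
- A rounded or erratic trace suggests a leak or water, so check the cuff, connections and sampling line or adapter.

Average about ten clean breaths per reading, since the display may show a single breath or a recent maximum. Set your exclusion rules beforehand, and if scatter persists with clean traces, shorten the interval or measure once temperature has stabilised.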